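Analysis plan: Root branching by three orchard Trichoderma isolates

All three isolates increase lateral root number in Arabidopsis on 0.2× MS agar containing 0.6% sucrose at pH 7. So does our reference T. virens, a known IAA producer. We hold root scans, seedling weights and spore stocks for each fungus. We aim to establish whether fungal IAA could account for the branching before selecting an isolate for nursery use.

The deciding comparison will be production in the plant medium against production in rich broth. Broth alone would show only capacity, since even established producers can yield no detectable IAA in dilute MS with ample tryptophan. Each strain will be tested, because close relatives differ.

1. Grow each fungus for 48 hours in potato dextrose broth and in our plate recipe without agar. Divide the mycelium into fresh medium with or without 10 mM tryptophan for another 48 hours. Include uninoculated blanks, plus IAA-spiked medium to check recovery.

2. Adjust 30 mL of filtrate to pH 3. Extract in darkness with 15 mL of ethyl acetate, dry, and redissolve in 50 µL.

3. Separate 5 µL on silica beside indole standards, using hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C.

4. Score probable IAA only when position and colour both match and tryptophan strengthens the spot. Co-migrating metabolites make position alone unreliable, and bulk Salkowski readings include other indoles.

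5. Treat DR5::GUS seedlings with each extract for 24 hours, scoring leaves and roots against solvent and IAA controls. A convincing spot can come from an inactive extract. Live co-culture is no substitute, as it can suppress root-tip DR5 while increasing branching.

A strain positive in MS will remain a candidate for acting through IAA. For one positive only in broth, we will record production in the plant assay as unsupported and test volatiles on divided plates, controlling for carbon dioxide. Nursery selection will require a soil test, because plate benefits can reverse.

Negatives will mean below detection, with mass spectrometry used for identity or traces. This design cannot exclude induction by living roots or identify which difference between the media matters.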